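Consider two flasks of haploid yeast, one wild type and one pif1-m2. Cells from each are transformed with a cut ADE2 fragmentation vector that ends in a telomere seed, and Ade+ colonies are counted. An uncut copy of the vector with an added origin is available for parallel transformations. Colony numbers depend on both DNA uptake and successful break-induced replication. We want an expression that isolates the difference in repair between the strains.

Normalize both strains to an ADE2 CEN/ARS plasmid lacking telomeric sequence. For equal DNA amounts and plating-corrected counts, the cut vector gives L = kb and a circle gives C = ke, where k reflects uptake, b repair and e plasmid establishment. Thus L/C = b/e, and

(L/C)mutant / (L/C)wild type = b(mutant) / b(wild type)

only if e matches between strains. A seed-bearing circle can have e near zero in pif1-m2, making L/C inflated or undefined. Evidence is limited, so pilot both circles. Since e also varies between plasmids, wild type must be measured with the seed-free control too.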